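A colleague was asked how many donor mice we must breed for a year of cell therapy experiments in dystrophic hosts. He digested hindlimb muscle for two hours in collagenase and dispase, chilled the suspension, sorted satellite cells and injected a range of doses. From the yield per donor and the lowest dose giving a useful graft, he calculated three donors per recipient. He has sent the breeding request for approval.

The request should wait, because both inputs depend on how the cells were isolated. Digestion activates the stress kinases p38 and JNK well before the suspension is chilled. Fewer cells survive, and those remaining engraft less well. His yield is therefore probably too low and his required dose too high, and both inflate the donor count.

He should repeat the pilot with 10 µM SB202190 and 2.5 µM SP600125 present during digestion, red cell lysis, staining, sorting and collection. Harvest and wash buffers need one-tenth of those concentrations. He should also digest at 37 °C in two 20-minute rounds, transferring the first round's released cells to ice-cold buffer containing both drugs at full strength and renewing the digestion solution on the fragments.

A parallel DMSO-only preparation will show whether phospho-HSP27 and phospho-c-JUN fall and live yield rises. The grafting evidence is too slight to supply a correction factor, so he must remeasure the effective dose. Donors needed then equals recipients multiplied by that dose, divided by the new live yield per donor.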